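Can a buffer hide the action of a drug? Transport-vesicle budding is commonly reconstituted in over 100 mM acetate. Acetate fits the same coat-protein pocket as the weakly binding drug 4-phenylbutyrate, so it possibly competes and makes the drug look less effective. In general, sheer abundance can turn a slight interaction into a substantial bias.

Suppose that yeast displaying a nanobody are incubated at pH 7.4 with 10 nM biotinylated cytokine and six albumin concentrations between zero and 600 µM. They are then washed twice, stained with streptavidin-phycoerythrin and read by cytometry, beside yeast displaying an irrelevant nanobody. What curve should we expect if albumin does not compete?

Albumin, like acetate, swamps the molecules under study, so it cannot be presumed inert. Its direction of action has to be learned separately. On staphylococci, concentrated albumin can increase the staining of target binders without affecting non-binders, possibly through crowding or reduced loss of target to plastic. In yeast, an upward slope is therefore worth suspecting, and a level curve might conceal partial competition.

The irrelevant nanobody cannot reveal that slope, because it has no binding to enhance. Nor can albumin be swapped out as acetate can, since it is the subject of the test. Instead, display an unrelated protein that binds the same cytokine but not albumin, and measure it at all six concentrations. Subtract background, divide by display level, and express each signal relative to its albumin-free value. The reference curve, level or rising, is the approximate shape to expect without competition.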